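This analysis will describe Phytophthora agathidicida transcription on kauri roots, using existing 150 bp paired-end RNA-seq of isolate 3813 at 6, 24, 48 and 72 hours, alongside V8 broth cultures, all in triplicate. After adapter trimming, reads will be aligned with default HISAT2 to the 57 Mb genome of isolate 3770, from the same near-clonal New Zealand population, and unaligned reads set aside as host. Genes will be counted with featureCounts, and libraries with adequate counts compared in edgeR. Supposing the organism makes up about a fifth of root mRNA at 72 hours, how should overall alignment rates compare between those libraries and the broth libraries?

HISAT2 reports the fraction of all input reads that it can place on the reference. That rate therefore depends on how much of the library comes from the pathogen and how readily those reads align. Broth libraries contain essentially only pathogen RNA, whereas root libraries are diluted by kauri transcripts, very few of which resemble an oomycete genome closely enough to align.

Using isolate 3770 as the reference for 3813 could lose reads if their sequences differed substantially. However, default scoring tolerates roughly five high-quality mismatches in a 150-base read, and isolates from a near-clonal population should differ at far fewer than one base per read. Any small loss will also apply to both root and broth samples, since they contain the same isolate. The reference is therefore suitable for this comparison.

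Broth libraries should align at a high rate, roughly 85–95% with good sequence quality. The 72-hour root libraries should align at about a fifth of that, or roughly 17–19%, with the remainder being mostly kauri. Earlier time points will probably be lower still because less pathogen biomass has accumulated.

A rate near 18% at 72 hours will be read as the expected host dilution in a successful library. At equal sequencing depth, those samples will supply about a fifth as many pathogen counts as broth, and edgeR will normalise using the pathogen gene counts when comparing expression.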